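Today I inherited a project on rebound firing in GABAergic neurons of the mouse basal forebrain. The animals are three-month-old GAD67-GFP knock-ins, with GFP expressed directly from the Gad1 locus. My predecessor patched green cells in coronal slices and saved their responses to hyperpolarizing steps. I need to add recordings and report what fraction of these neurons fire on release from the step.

Could green reflect a cell's past rather than its present identity? That happens with Cre reporter crosses, where even brief developmental Cre expression switches the label on for life. In this region, a Vgat-IRES-Cre cross can mark most cholinergic neurons. With that driver, I would inject adults with about 30 nl of Cre-dependent AAV and record after four weeks. ChAT-Cre crosses are usually about as specific as virus, although labs' results are mixed and either label needs checking by ChAT staining.

These mice, however, make GFP directly from the Gad1 locus. There is no recombination step to lock in an earlier state, so fluorescence depends on current or recent gene activity. A Cre-dependent virus would have no Cre to act on it anyway.

I will carry on patching green cells with the existing step protocol and our routine quality and identity checks. Then I will divide the number showing rebound spikes by the number tested, keeping track of the mouse each came from, and report that fraction for GAD67-GFP neurons.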